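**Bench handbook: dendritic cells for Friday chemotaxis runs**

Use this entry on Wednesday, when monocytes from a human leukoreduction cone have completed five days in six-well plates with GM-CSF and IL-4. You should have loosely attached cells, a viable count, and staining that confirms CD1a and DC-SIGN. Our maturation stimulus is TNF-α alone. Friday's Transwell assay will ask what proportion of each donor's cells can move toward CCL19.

1. Collect and centrifuge each well's entire contents, because aspirating loses floating cells.
2. Wash three times with 15 mL plain RPMI. Be thorough, since topping up or partly replacing medium leaves IL-4, which blunts CCR7 even at 1 ng/mL.
3. Resuspend in fresh RPMI supplemented with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Leave out IL-4, which would weaken migration and T cell stimulation.
4. Incubate for 48 hours to allow maturation.
5. For new donors, keep one comparison well with IL-4, because the evidence is narrow and the benefit varies.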